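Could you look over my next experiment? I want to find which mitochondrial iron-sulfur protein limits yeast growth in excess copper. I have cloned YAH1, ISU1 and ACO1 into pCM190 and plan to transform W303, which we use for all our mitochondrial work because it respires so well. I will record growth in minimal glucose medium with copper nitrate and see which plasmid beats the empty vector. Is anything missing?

Change the host to BY4741. Its defect in the respiratory regulator Hap1 lets extra ferredoxin (Yah1) visibly protect against copper. In W303, or with HAP1 restored, that protection disappears, possibly because healthy mitochondria have spare capacity, so you could miss a real target. Leave antioxidant defenses intact, since losing methionine sulfoxide reductases erases the rescue and deleting SOD2 reverses it. If W303 is essential, test partial loss-of-function alleles at a dose that barely slows wild type. The evidence covers only ferredoxin and copper, so run YAH1 in both hosts as a check.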